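Glance at the bacterial material in a healthy green monkey's colon wall and, using macaque standards, you might diagnose a leaking gut. Yet the lining is intact. This species starts from a higher baseline, possibly because its immune cells hold on to the stuff.

You might likewise admire someone's score for learning to ignore a distracting spot on a screen. Part of that score comes from being easily distracted, which leaves more to suppress. Both numbers reward a trait you weren't asking about.

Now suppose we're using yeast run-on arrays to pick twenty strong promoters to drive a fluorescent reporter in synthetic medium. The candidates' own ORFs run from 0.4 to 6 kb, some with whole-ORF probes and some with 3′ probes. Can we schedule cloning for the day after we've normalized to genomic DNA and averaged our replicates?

Notice that each candidate is judged with something irrelevant attached, and selecting top scores also selects whatever inflates them. For the monkey that was species, for the observer distractibility, and for a promoter it's a short ORF. Normalized run-on drops off with length more than Pol II ChIP does, possibly because polymerases move downstream during labelling. Swap in your reporter and that advantage disappears, while better promoters go uncloned.

So leave time to obtain coding-region ChIP in the same medium. Turn both log2 datasets into z-scores, and smooth each against length, one probe design at a time. Take the run-on curve minus the ChIP curve away from each run-on score. Order your primers from that revised ranking.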